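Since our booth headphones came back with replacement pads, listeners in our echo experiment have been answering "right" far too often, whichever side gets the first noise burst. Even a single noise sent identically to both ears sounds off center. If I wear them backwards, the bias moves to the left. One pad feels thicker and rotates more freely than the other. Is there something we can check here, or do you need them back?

You can almost certainly check this there. The bias reverses with the headphones, so the two channels differ, most likely because the loose pad is badly seated or the wrong part. I'd expect it on the left, where a leak or extra distance would weaken the sound. Work through these steps, listening to identical noise in both ears after each.

1. Refit the loose pad with its lip engaged all round, and look for packing film or doubled foam over the driver.
2. Swap the pads between cups. If the bias changes sides, fit a matched pair of the manufacturer's pads.
3. If it stays, reseat the plugs and try another source. If that centers the sound, check your rig's balance, cables and old calibration corrections.
4. If it persists on another source with both pads off, suspect the headphone cable or a driver, and send them back.

If you have a flat-plate coupler, measure each side three times, reseating between readings. Aim for agreement within about 1 dB for your noise, and check octave bands too, since leaks mainly lose bass and a gain change won't correct that.

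Recalibrate before restarting, as even matched new pads can change the response. Set aside the data collected since the repair, and begin future sessions with a quick centering check.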